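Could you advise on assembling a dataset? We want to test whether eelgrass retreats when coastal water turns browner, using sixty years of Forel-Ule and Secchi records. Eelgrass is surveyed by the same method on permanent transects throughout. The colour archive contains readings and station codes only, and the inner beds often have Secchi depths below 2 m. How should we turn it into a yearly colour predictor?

Most people would first question the consistency of the plant surveys, but your fixed method and transects take care of that. You have no such assurance about the limits of the colour equipment. When a predictor is clipped during part of a record, lifting the limit creates a jump that can correlate with anything else changing over time. Your inner beds would look too green early on, and later eelgrass losses could be wrongly attributed to browning.

Older crews may have used only Forel's classes, 1-11, without recording that they lacked Ule's, 12-21. Before summarising or cleaning anything, take the samples with Secchi depths of about 2 m or less and tabulate yearly shares of blanks, 11s and higher classes. Where high classes are nearly missing, though comparable full-scale samples predict many, treat the period as probably capped. Remove all of it, since deleting only turbid rows would bias it towards clear water. Then calculate yearly station medians from the point where Ule classes appear consistently.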